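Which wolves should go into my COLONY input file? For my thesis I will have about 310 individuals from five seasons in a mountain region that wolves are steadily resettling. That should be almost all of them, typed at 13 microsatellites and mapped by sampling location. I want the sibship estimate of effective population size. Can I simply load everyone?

First remove close relatives sampled near each other, since oversampled families push Ne down. The important part is to limit "near" to about one home range, or 10 to 15 km for wolves.

It is easy to assume that the radius hardly matters, or that a bigger one can only raise Ne. In expanding wolf populations with coverage like yours, increasing it from 10 to 25 km lowers Ne by around 40%. Local removal gives values close to the demographic Ne at the end of the period. Don't tune the radius to match your pack count, which is too loose an approximation for that job.

Your five seasons make one cohort. Calculate pairwise relatedness and pairwise sampling distances, and use simulated families to pick a first-degree cutoff, with 0.45 as a starting value. Flag a pair only if it is both above the cutoff and within 10 km. Delete one animal at a time until no flagged pairs remain, then load the rest and run full likelihood with monogamy.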